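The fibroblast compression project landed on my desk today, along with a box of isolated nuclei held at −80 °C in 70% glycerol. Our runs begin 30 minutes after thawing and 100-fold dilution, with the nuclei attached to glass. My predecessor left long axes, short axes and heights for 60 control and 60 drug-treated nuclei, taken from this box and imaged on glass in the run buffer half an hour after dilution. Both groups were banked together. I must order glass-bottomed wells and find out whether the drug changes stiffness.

Dimensions like these come from letting a nucleus settle and attach, then imaging it in whatever state its handling has left it. They are good design values as long as the experimental nuclei get the same handling.

The trouble comes when someone measures fresh nuclei and then works with ones frozen in concentrated glycerol. Width can stay down by about a quarter, and height by about a third, despite dilution. My spreadsheet, though, was made from this very box, with the buffer, surface and delay that I will use. Whatever storage did is already in the numbers. Applying a shrinkage factor would count it twice, so I will proceed normally.

1. I will average the two optical axes to get each width and keep the recorded heights as they are. Attached nuclei flatten, so width cannot substitute for height.
2. I will plot both groups' distributions, choose wells that cover them and add our usual clearance. If the spread is broad, I will order two diameters. The wells must be shallow enough to leave the tops accessible.
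3. I will keep the existing dilution and the 30-minute start for every run.
4. For each nucleus I compress, I will record half its width as R. Its height h will come from the difference between cantilever contact on its top and on the glass beside it.
5. I will calculate the adhesive contact radius as √(R(2R − h)) and fit the forces with a two-plate model that includes adhesion.
6. I will compare treated and control nuclei at equal indentation and frequency, plotting modulus against size in case the drug changes both.

The groups share a storage history, so the comparison is fair. I will state the storage conditions alongside the moduli, and the well order can go out today.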